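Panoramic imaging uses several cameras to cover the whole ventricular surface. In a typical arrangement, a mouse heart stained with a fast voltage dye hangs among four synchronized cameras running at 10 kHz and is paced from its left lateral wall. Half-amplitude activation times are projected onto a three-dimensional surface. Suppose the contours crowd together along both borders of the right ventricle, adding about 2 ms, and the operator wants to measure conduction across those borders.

Examine the upstrokes before measuring anything from the contours. Every camera collects light from beneath the surface, and the right ventricular wall is thin enough that the septum probably contributes. When the two activate at different times, the trace rises quickly and then climbs slowly. The added height moves the half-amplitude crossing about 2 ms later, crowding the contours at the edge of the affected area. Agreement between cameras offers no protection, because they view the same layers.

1. Return to minimally filtered traces at the full frame rate. At 250 Hz an upstroke occupies only one or two frames, and slow indicators such as ArcLight also conceal its phases.
2. Label each upstroke as a uniform rise, a slow foot before a fast rise, or a fast rise before a slow phase. Project the labels onto the surface. Suspect artifact where the third class overlaps the late region.
3. Assign new times over the entire heart from the maximum of the Savitzky–Golay derivative. Select the shortest window that yields a stable maximum, and verify that it sits on the initial fast rise.
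4. Display half-amplitude time minus derivative time, then recalculate the border delays and velocities. A delay that shrinks depends on the criterion. Expect about half the error to survive, so a remaining millisecond can still be false.
5. Test the delay with unipolar electrodes on each side of the borders. Subtract the time of each steepest downstroke from the mean optical time around that electrode. Group these errors by region and shape, since a whole-heart average dilutes the bias. Uniform upstrokes should give errors near zero.

The error sizes come from limited evidence, and the septal source is inferred, so they should never be subtracted as corrections. If electrodes are unavailable, present both maps and do not interpret a 1–2 ms lag over two-phase tissue as slow conduction.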